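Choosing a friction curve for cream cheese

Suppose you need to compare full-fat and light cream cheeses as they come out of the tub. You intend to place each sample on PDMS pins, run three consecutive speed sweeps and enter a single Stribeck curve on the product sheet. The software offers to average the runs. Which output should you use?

Hold off averaging, which can blend fresh and sheared material. In model processed spreads of casein and palm fat on PDMS, the boundary peak shrinks in height and width after one sweep. Whether cream cheese does likewise is unproven, so start by averaging each sweep number separately across fresh aliquots.

If these means agree within replicate scatter, pool them. If the first peak is higher, clean the pins and reload. Should it not return, condition the pins and retest. If it returns, put the mean first sweep on the sheet and list later sweeps separately.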